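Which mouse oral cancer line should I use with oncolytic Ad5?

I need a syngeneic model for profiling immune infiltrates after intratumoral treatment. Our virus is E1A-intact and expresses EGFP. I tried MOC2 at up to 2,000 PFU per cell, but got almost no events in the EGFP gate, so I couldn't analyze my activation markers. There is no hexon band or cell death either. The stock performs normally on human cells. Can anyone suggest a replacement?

Blot for E1A before replacing anything. Mouse cells can admit Ad5 and express E1A without detectable EGFP, hexon or killing, even at enormous doses. They can nevertheless upregulate MHC I and CD80 and respond as tumors.

Use 0, 10, 100 and 1,000 PFU per cell, harvesting at 24 and 48 hours. Run your human cells alongside, and add an immediately washed inoculum control. Verify marginal bands by RT-qPCR, including a no-RT tube. **Keep MOC2 if new E1A appears.** Switch only if it is absent at the top dose despite a good positive control.

Also remove that EGFP gate, which could be hiding a shift in the entire population. Measure MHC I and CD80 on live cells at around 100 PFU per cell once E1A is present. Across three independent infections, divide the treated median by the mock median after subtracting background from both.

Support for this is limited to one cell line and backbone. Check your pairing in immunocompetent mice with vehicle, live, UV-inactivated and, where applicable, unarmed virus, plus CD8 depletion.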